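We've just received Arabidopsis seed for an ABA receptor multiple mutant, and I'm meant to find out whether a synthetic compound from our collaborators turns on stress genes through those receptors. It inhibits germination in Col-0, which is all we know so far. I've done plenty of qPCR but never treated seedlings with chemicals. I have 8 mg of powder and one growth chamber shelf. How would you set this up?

I'd give Col-0 and mutant seedlings a three-hour treatment in liquid with vehicle, ABA or your compound, then compare induction of ABA-responsive genes by qPCR. A short exposure limits secondary effects and uses very little powder.

- Check which receptors are knocked out, confirm the genotype and bulk seed if needed. High-order mutants wilt easily, so keep them humid.
- Ask your collaborators about solubility and the lowest dose that inhibited germination, a rough guide for seedlings. Dissolve about 2 mg in DMSO at 50 mM if it allows, and freeze aliquots. At a molecular weight of 400, that makes 100 µL, enough for 100 mL at 50 µM.
- Sterilise seed, stratify for three days and grow vertically on half-strength MS agar for seven to ten days at 22°C.
- Move 10 to 15 seedlings per well into 2 mL of liquid half-strength MS in 12-well plates. Let them recover overnight, because handling alone induces stress genes.
- Pilot 1, 10 and 50 µM compound on Col-0, going lower if the germination dose is lower, with 10 µM ABA as the positive control and 0.1% DMSO throughout. Look for precipitate, then blot the seedlings dry and freeze them quickly.
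- Take the lowest dose giving clear induction into the main experiment, plus a higher one, up to 50 µM. Judge receptor dependence at the lower dose, since excess compound might reach the same genes by another route. Two genotypes, four treatments and four independent replicates make 32 samples. Treat at the same time of day.
- Measure RD29B, RAB18 and MAPKKK18, normalised to PP2AA3 and UBC21. Test the genotype by treatment interaction on delta Ct values, since baselines may differ.

If both ABA and the compound lose most of their effect in the mutant, the response depends on those receptors at that dose, even if it returns at the higher one. If only ABA does, the compound may use remaining receptors or another pathway, and abi1-1 or a snrk2.2/2.3/2.6 mutant would help distinguish these. If nothing happens in Col-0, try 6 and 24 hours, or germinating seeds, since some agonists act mainly there.

Run a germination test on both genotypes alongside, bearing in mind that a resistant mutant may still induce the genes. For a positive result, follow up in aba2 to exclude the compound simply raising endogenous ABA.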